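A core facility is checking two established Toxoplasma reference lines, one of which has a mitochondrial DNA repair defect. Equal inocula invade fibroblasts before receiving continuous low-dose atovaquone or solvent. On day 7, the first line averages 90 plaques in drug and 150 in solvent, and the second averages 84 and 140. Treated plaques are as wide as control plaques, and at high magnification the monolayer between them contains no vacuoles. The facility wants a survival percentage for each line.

Most people would divide the treated count by the solvent count on day 7, and here that is correct.

Let N be the number of parasites able to form plaques without drug, S the fraction surviving treatment, and V the fraction of those survivors whose plaques are visible at fixation. The solvent count estimates N, and the treated count estimates N × S × V. Their ratio is therefore S × V.

The ratio understates survival when V is small. That can happen when a mitochondrial repair mutant persists in atovaquone as slowly growing vacuole clusters, and it calls for incubating in drug until about day 12. In these wells, however, the plaques are full size and no vacuoles lie between them. There is no lagging population, so V is effectively one.

Percent survival is thus 100 × 90 / 150 = 60% for the first line and 100 × 84 / 140 = 60% for the second. Report these with the dose, fixation day and replicate variation. Waiting longer would only risk merging the plaques.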